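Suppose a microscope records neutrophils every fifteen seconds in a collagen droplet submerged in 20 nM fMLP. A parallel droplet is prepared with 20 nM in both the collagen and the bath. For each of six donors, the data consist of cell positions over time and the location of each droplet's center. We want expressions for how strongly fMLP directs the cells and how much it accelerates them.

Begin with a cell at distance r from the center. Averaging across cells gives outward velocity v = mean[r(t+Δt) − r(t)]/Δt and speed s = mean(step length)/Δt. Random steps largely cancel in v but accumulate in s. The chemotactic index is v/s.

Now write v(gradient) = b + C, where b is background drift and C is chemotaxis. Subtracting the parallel droplet recovers C only if that droplet measures b alone.

Cells, however, sense free attractant. If collagen adsorbs some, equal additions leave less free fMLP inside, producing an outward response d. Thus v(uniform) = b + d, and subtraction yields C − d. The fraction lost is d/C, so a drift that costs a strong response a tenth costs a fivefold weaker response half. The procedure follows from this.

1. Prepare gradient, uniform, attractant-free baseline, and gel-only reversed droplets for each donor.
2. Fix one window using pilot recordings, because v can peak around five minutes and fade after ten.
3. Hold Δt constant and track stationary embedded beads. Jitter inflates s at short intervals, whereas long intervals miss turns and reduce it.
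4. Verify that v(baseline), which estimates b, is near zero. Obtain C = v(gradient) − v(baseline), with confidence intervals across donors.
5. Obtain chemokinesis as s(uniform) − s(baseline).
6. Check that v(reversed) is negative. Different exposure histories mean its magnitude need not match.
7. Because baseline cells barely move, test for motility-dependent artifacts too. Randomly rotate stimulated tracks about their starting points, away from the rim, and recompute v repeatedly. The observed v should exceed this distribution.
8. State v(uniform) separately. When it is positive, subtracting it is conservative, and a null difference leaves chemotaxis possible.

Evidence for d is slender. Adsorption is untested, and consumption or edge effects could contribute, so never assume a fixed correction. Ordinary subtraction remains reasonable when drift is absent or free fMLP is verified to be uniform.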